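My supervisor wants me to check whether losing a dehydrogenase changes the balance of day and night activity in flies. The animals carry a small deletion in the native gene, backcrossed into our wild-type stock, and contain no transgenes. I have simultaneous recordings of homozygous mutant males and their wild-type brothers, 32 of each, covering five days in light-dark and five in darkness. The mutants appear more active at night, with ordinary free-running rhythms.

I should compare the mutants directly with their wild-type brothers, using the recordings I already have.

A day/night shift with normal rhythms would make me pause if it came from overexpression with tim-Gal4. In that setting, even an unrelated protein can produce the pattern, and parental controls miss it because they make no driven protein. I would then need lacZ and luciferase expressed with the same driver. These flies, however, have a deletion and no transgenes. Nothing is being driven, so there is no expression burden for those extra groups to match.

I'll exclude dead flies, find each remaining fly's mean day activity D and night activity N, and calculate (D − N)/(D + N). Then I'll compare the two genotypes with Welch's t-test and give the difference with its confidence interval, keeping light-dark and darkness separate. Plotting D and N will tell me whether nights became busier, days quieter or both.

If the difference holds, I'll report that the deletion mutants shift their activity toward night relative to their siblings.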